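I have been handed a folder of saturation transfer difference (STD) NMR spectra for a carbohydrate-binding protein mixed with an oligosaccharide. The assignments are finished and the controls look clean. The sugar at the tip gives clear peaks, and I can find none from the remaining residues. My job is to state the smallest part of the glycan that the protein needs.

Most people would start by crossing out the silent residues. I cannot justify that, because STD sees only nonexchangeable protons close to the protein. The next sugar might bind through hydroxyls and overlapped positions while even its linkage proton shows nothing. How often this happens is unclear, so I need a direct test.

I will run the parent, a linkage isomer and the terminal sugar's methyl glycoside separately, each at 2 mM with 50 µM protein, 2 s saturation and 285 K. Resolved protons get STD = (Ioff − Ion)/Ioff, and overlapped ones remain undetermined.

If all three bind, I can call the tip sufficient. Binding by the parent alone would implicate the neighbour and its linkage. Losing just the isomer would suggest a clash, whereas losing just the glycoside would suggest extra contacts that tolerate either linkage.

I will check by competition, since slowly dissociating ligands can be silent too, and write any negative as undetectable binding at 2 mM.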